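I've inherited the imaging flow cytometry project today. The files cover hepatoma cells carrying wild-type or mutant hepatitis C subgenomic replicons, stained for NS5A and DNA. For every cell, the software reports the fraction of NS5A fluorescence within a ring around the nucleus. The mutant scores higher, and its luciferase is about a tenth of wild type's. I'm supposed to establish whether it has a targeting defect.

Collecting more events won't separate bad targeting from feeble replication. I need two replicons with unrelated mutations, perhaps in a different NS5A domain, whose normalized luciferase and protein are equally low at harvest. I'll run them with the mutant and wild type. If only my mutant scores high, low replication isn't enough to explain it. If the controls do too, I can't claim specificity. Plasmid expression can give different patterns, so either answer from it needs confirming in replicons. Other groups' findings are mixed, so I'll check that mine holds over fresh electroporations.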